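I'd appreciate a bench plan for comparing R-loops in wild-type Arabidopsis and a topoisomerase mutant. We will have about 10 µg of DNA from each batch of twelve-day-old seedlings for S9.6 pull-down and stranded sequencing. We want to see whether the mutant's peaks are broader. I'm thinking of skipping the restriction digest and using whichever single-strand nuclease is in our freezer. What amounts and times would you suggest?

Read the label first, because you need mung bean nuclease. If the tube is S1, don't put it into this recipe. At an equal dose on Arabidopsis DNA, S1 enriches known peaks less and departs much further from restriction-based maps. Mung bean nuclease tracks those maps closely and is strongly strand-specific.

1. Incubate purified DNA with TaKaRa mung bean nuclease, at 5 U per 100 µl, at 37 °C overnight.
2. Clean up with phenol-chloroform.
3. Sonicate both genotypes identically, aiming for 250 bp.
4. Pull down with S9.6. Include RNase H-pretreated DNA from each genotype, in which the signal should disappear.
5. Make single-stranded DNA libraries, sequence them, and compare peak widths on each strand.

You are right to drop the restriction digest, as it fixes most edges at cut sites and could conceal broadening. This preparation has far less of that bias. Whether the nuclease or the shearing determines its edges remains unsettled, so describe any change as broader or narrower enrichment, and process mutant and wild type side by side.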